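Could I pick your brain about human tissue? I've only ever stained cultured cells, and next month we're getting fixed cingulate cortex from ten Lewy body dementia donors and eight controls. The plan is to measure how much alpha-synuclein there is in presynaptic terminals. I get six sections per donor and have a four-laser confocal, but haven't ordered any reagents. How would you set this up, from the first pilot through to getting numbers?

I'd co-stain alpha-synuclein with a presynaptic marker and measure its intensity within terminal masks. First ask the bank about fixation time, postmortem interval and section format. I'm assuming paraffin sections of 5 to 8 µm. Request spare pilot tissue, then allow one section per donor for optimisation, three for measurement and two in reserve.

- Order guinea pig anti-synaptophysin, mouse anti-total alpha-synuclein (Syn-1, clone 42) and rabbit anti-pS129 (EP1536Y). Total protein is abundant in normal terminals, so pS129 adds a measure of pathology. Add a C-terminal total antibody such as Syn9027, because Syn-1 binds residues 91 to 99, at the fibril core's edge, where aggregation may hide its epitope and mimic loss. Use highly cross-adsorbed secondaries, with synaptophysin in 488, total in 568 and pS129 in 647, plus DAPI.
- Pilot on two cases and two controls, including the longest-fixed. After dewaxing, compare citrate pH 6 and Tris-EDTA pH 9 for 20 minutes at 95 °C, with and without a few minutes of 80% formic acid. Avoid proteinase K, which destroys normal synaptic alpha-synuclein. Both total antibodies should label similar fractions of control terminals.
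- Block in 5% serum, try primaries at 1:250 and 1:1,000 overnight at 4 °C, and use secondaries at 1:500. Include no-primary and single-stain controls.
- Quench with TrueBlack, keeping detergent out of later steps. Lipofuscin will be your biggest surprise after cultured cells, because it mimics puncta in several channels.
- Stain cases and controls together, giving each synuclein antibody its own adjacent section with synaptophysin to avoid competition and cross-detection. Image blind with a 63x/1.4 oil objective, roughly 70 nm pixels and fixed, unsaturated settings. Take about ten short stacks per section in layers V and VI, choosing fields on synaptophysin alone.
- Segment terminals in Fiji on synaptophysin, excluding Lewy bodies, large neurites and lipofuscin. Report background-subtracted alpha-synuclein intensity per terminal for each total antibody, the pS129-positive fraction and terminal density, since synapses may be lost. Rotate one channel 90 degrees to estimate chance overlap.

Analyse one value per donor for each measure, checking it against fixation time and postmortem interval. A drop with both total antibodies supports real depletion, while a drop with only one could reflect masking, unequal sensitivity or C-terminal truncation. Confocal shows association with terminals, so if you need to prove the protein is inside them, use STED or array tomography on a subset.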